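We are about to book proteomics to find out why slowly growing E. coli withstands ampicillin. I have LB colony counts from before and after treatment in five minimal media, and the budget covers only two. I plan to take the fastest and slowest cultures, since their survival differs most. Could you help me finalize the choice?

First recount survival by most probable number in each culture's own minimal medium. LB plating can lose most damaged survivors from fast cultures while sparing slow ones, so a hundredfold contrast may really be a few-fold. Wash pretreatment and treated samples, run replicate tenfold series to extinction in the matching drug-free medium, and wait until no new wells grow. Convert positives with a standard table and divide treated by pretreatment counts. Evidence across strains is sparse, so compare against parallel plates in all five media. Choose your pair from the liquid results.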